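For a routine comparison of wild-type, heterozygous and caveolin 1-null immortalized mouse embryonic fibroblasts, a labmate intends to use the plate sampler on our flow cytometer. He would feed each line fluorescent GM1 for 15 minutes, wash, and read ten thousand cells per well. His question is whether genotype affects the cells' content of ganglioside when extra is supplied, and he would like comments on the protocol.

The main weakness is the timing. Null cells from some such lines are indistinguishable from wild type at 15 minutes, although they go on to store added glycosphingolipid in late endosomes or lysosomes when fed for hours. Three identical peaks would leave his question open.

He should add wells fed 5 µM albumin-complexed BODIPY-GM1 for 3 hours at 37 °C, then washed and chased for an hour at the same temperature. His present wells become the early control, together with a set labeled on ice.

He also needs a microscope, because a conventional cytometer sums the signal over the cell and can miss a change in location. The storage effect turns up in some labs' hands and not in others, so he should first look for it in his wild-type and null lines. That means live imaging with 20 nM LysoTracker Deep Red and blind scoring of the overlapping fraction of probe at both times.

If the null cells show excess overlap only after long feeding, he should run all three genotypes that way and report overlap beside total fluorescence.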